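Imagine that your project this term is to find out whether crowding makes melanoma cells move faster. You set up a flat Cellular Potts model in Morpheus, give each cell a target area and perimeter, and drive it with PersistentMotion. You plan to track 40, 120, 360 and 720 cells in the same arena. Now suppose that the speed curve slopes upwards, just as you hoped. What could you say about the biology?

You can say nothing yet, because one setting flips that slope. In this kind of simulation, speed rises with density when cells are not required to stay connected, and falls when they are. Even a lovely match to microscopy could have you crediting the wrong mechanism.

So add ConnectivityConstraint, touch nothing else, and make sure a cell on its own still travels. Then run all four populations again. If the speed-up is still there, keep it. If it has gone, write in your report that it depends on the connectivity setting.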